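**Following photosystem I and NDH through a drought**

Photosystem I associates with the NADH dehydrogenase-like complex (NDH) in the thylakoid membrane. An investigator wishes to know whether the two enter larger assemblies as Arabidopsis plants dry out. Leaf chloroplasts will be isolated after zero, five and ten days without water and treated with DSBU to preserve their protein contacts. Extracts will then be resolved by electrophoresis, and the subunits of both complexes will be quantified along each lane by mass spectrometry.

The decisive choice in this experiment is the detergent. Digitonin serves well for untreated chloroplasts and for extracts that are cross-linked afterward. With chloroplasts already exposed to DSBU, however, its yield declines with dose, until bands disappear at around 5 mM. Dodecyl maltoside (DDM), the customary substitute, gives ample small and medium complexes after 1 mM DSBU but considerably less above 2 MDa.

The recommended alternative is SDS, despite its reputation for dissociating complexes. Overall signal is similar to that from mild detergents, but more protein and cross-links appear at 2–9 MDa. This ranking is provisional, and the last step below lets the investigator examine it directly.

1. React the isolated chloroplasts with 1 mM DSBU for 2 hours at room temperature.
2. Extract for 20 minutes at the same temperature in 1% (w/v) SDS.
3. Separate on a large-pore gel, using 0.1% SDS in the cathode buffer and keeping both sample and buffer free of Coomassie. These conditions work, although others may do as well.
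4. Assess the run by mass spectrometry, as staining is fainter with SDS. Known subunits of each complex should migrate together, and the upper slices should contain cross-linked peptides.
5. Prepare parallel digitonin and DDM extracts, and add SDS once they are cleared. Run them on the same gel as the direct SDS extract and an uncross-linked SDS control. Heavy, cross-link-dependent material found in excess in the direct extract is evidence of improved recovery. A pattern reproduced by a mild extract points instead to altered migration.

A high position does not by itself demonstrate a larger assembly, because SDS may slow a complex of ordinary size. Likewise, missing links do not demonstrate separation, because even plentiful complexes can yield none between their subunits. Process every time point with 1 mM DSBU and 1% SDS, and compare the photosystem I and NDH profiles on a scale of apparent mass.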